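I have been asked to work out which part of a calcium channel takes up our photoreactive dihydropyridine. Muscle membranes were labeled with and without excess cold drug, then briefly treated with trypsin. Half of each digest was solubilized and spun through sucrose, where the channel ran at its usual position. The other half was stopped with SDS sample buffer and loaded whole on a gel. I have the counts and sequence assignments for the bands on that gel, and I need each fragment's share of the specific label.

Could anything have gone missing before these bands were counted? That would worry me if they came from the gradient peak, because a nicked channel can release a labeled domain in detergent and still sediment almost normally. But my numbers come from the half that was loaded whole. Any loosened domain went into the well with everything else, so the ordinary calculation stands. I will subtract each band's counts with competitor from its counts without, at matched loading, and divide by the sum of those differences over the channel fragments.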